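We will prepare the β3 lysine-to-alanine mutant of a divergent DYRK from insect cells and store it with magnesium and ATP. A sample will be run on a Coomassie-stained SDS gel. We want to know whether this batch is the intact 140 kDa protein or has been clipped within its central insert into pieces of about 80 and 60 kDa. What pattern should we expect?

A nominally disabled enzyme will be sitting with everything it needs to react, and things assumed to be switched off often go on producing a signal. Reporters meant to light up only serotonin neurons, for example, also label some unrelated axons. In a divergent DYRK, this substitution can spare about half the activity, enough to spoil an inactive control, so your protein may well phosphorylate itself.

That would mislead you only if the answer depended on an absence of phosphorylation. You are asking whether the chain is in one piece. Phosphates may shift or broaden a band somewhat, but cannot make an intact chain look like two fragments of roughly half its size. Run the gel as proposed. Expect a band near 140 kDa if the batch is intact, bands near 80 and 60 if it is clipped, and all three if clipping is partial.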